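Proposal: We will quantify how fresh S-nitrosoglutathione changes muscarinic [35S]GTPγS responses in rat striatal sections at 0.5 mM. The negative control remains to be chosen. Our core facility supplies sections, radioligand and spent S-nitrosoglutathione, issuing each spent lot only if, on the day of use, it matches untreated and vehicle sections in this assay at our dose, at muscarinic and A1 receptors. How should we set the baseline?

Review: Spent donor is the obvious choice, although a supposedly inactive counterpart can bias a comparison by acting on the readout itself. Bare plastic does this in disinfection tests, removing bacteria, probably by adhesion, and making a light-activated coating seem less effective. Similarly, S-nitrosocysteine aged for two days in light and air nearly abolishes receptor responses in brain sections, which would exaggerate an enhancement.

Such bias requires the control to differ from untreated tissue. The facility's release condition excludes that for your lot, dose and receptor, and a spent donor shown to be inactive in the assay is a legitimate control. Use it. Treat adjacent sections with fresh or spent donor for an hour, subtract each group's basal binding, and compare the net responses.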